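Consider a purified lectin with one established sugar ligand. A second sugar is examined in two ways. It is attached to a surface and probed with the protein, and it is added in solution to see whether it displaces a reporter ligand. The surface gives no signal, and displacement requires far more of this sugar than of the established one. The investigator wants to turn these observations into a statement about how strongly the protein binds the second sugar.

Begin with what generates each signal. Let A be the reporter's site and B a possible independent site.

A surface signal requires a site that accepts the linker, usually attached at the anomeric carbon. If B buries the anomeric hydroxyl, it contributes nothing.

For simple competition without depletion, IC50 = KA(1 + [R]/KR), where [R] is the reporter concentration and KA and KR are the sugar's and reporter's dissociation constants at A. Affinity for B appears nowhere. Both observations would therefore look the same whether B were absent or bound this sugar as tightly as A binds the established ligand. How common such sites are is unknown.

We need a signal to which any site can contribute, and isothermal titration calorimetry provides one. For one class of sites, occupancy is θ = [S]/(Kd + [S]), and cumulative heat is approximately Q = n[P]VΔHθ. Here [S] is free sugar, [P] is protein, n is sites per protein, V is cell volume and ΔH is binding enthalpy. The procedure follows.

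1. Kd comes from curvature, so finish severalfold above it. Begin with about 50 µM protein and twenty 2 µL injections of 20–50 mM sugar, testing the established ligand and each candidate.
2. Dilution also produces heat, so match buffers and subtract sugar-into-buffer runs.
3. When n[P]/Kd falls below about 1, n and ΔH are hard to separate. Fix several plausible n values and verify that Kd barely moves.
4. Q vanishes when ΔH does, so repeat flat titrations at another temperature.
5. The reporter factor cancels in ratios, so divide each IC50 and Kd by the established ligand's value. Agreement within a few fold fits shared sites, whereas a much larger IC50 ratio suggests B.
6. Filling A should leave B available, so retitrate with the established ligand saturating both cell and syringe.

Finally, treat a sugar as inert only if θ is small at its highest working concentration.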